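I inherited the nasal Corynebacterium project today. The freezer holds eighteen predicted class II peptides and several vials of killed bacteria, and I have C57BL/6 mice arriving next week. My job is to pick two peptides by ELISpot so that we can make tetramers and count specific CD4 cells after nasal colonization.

My instinct is to inject bacteria, but would I trust a blank peptide well afterward? With so many competing epitopes, I might simply have plated too few responders.

So I'll prime with two pools of nine peptides in adjuvant. Peptide wells will tell me whether cells expanded, and killed-bacteria wells whether their epitope gets processed. I need both above adjuvant-only mice after background subtraction, however impressive the peptide response looks. Then I'll split passing pools in new mice.

The supporting evidence is slim, so I'll still compare tetramer staining in colonized and sham animals.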